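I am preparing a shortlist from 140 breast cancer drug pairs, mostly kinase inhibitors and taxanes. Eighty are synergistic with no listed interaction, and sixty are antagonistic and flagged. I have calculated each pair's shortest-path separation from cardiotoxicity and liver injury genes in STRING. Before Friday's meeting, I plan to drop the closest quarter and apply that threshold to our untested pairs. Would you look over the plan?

Please don't drop that quarter, because it may be rich in the pairs you want. Unflagged synergistic pairs generally lie closer than flagged antagonistic ones to toxicity genes, just as they do to cancer genes. Plot your existing separations by label to see whether this holds for you.

Then replace the filter with a random walk with restart. Using edges above 400, iterate p ← 0.5Wp + 0.5p₀ to convergence, where W is normalized adjacency and p₀ weights the pooled targets equally. Keep non-target genes above the elbow of the sorted probabilities, and obtain normalized scores from positive-tailed, preranked enrichment on breast cancer and toxicity sets of 5–500 genes.

Expect your eighty to score higher on disease, and your sixty on liver injury and general toxicity. Cardiotoxicity, like neurotoxicity, may remain inverted, so don't filter on it unchecked.

Inside training folds, pick sets with the expected direction and cutoffs maximizing balanced accuracy. Disease sets vote +1 above cutoff and −1 below, with toxicity reversed. Average within categories, then across them, and shortlist positive pairs. Check held-out specificity, since many adverse pairs can pass.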